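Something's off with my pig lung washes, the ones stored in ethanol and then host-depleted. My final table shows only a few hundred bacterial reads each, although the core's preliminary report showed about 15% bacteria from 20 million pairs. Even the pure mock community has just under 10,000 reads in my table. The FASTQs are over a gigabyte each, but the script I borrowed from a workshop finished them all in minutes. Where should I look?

Look in the script for a subsampling step. Workshop scripts often keep only 10,000 reads to finish quickly, which would explain both your mock and the runtime. At 15% bacteria, that leaves at most 1,500 reads before filtering and classification, whereas your full files should hold about 3 million bacterial pairs.

Search the script and any config file for 10000, 40000 (four FASTQ lines per read), head, seqtk sample, fastp's --reads_to_process or Bowtie2's -u. Also check that the input path points to your full files, and that the final table isn't rarefied.

If nothing stands out, run seqkit stats on the mock's raw and intermediate FASTQs to find where the count falls. If the mock gets fixed but the washes stay low, check the unclassified fraction and the database, since workshops often use miniature ones. Make sure the host reference is pig, too.

Remove the limit and rerun the mock and one wash into a fresh output folder, so the script can't reuse the truncated files. Expect it to take much longer. Compare that wash with the core's report before running the rest, and ask for their classifier and database if you still disagree substantially. Nothing here points to the ethanol storage or host depletion.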